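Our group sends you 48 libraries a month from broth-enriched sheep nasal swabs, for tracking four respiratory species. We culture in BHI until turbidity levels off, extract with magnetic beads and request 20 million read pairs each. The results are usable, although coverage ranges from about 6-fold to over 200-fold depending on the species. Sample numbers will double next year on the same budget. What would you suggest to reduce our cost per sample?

I'd first cut library and run costs, then rebalance the enrichment before buying fewer reads. Halving depth now would take your weakest species from 6-fold to about 3-fold.

Try half-volume library reactions on a dozen existing extracts, and get a quote for pooling all 96 monthly samples on a higher-output lane. Screening extracts with a four-species qPCR also lets you skip negatives and allocate reads by the scarcest target you need.

The larger saving may be in the broth. At 2 × 150 bases you buy 6 Gb per sample, yet 200-fold coverage of a 2.5 Mb genome uses only 0.5 Gb, so check where the rest goes. Turbidity levels off when the fastest growers finish, but Pasteurella multocida and even the fastidious Histophilus somni can keep gaining for hours afterwards. About 14 hours in aerated BHI with 1% glucose is a starting point for cattle swabs, though it needs checking in sheep.

Split eight to twelve known-positive swab eluates and compare your current endpoint with harvests every two hours from 4 to at least 16, plus a 24 to 48 hour chocolate agar sweep grown in 5% CO2. Follow each species by qPCR in the swabs positive for it, looking for when the weakest one's share peaks. Then sequence the best options, since early harvests can contain more host DNA. If one target is Mycoplasma ovipneumoniae, give it a separate mycoplasma broth, as plain BHI supports it poorly, and combine the extracts into one library.

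Once the weakest species' read share doubles, 10 million pairs will give you today's coverage. Overlap both methods for a month so your tracking stays comparable.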